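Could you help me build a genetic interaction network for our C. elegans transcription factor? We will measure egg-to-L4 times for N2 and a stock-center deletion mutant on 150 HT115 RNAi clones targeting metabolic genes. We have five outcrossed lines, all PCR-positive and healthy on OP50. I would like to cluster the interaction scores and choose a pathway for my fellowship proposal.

The usual approach is to normalize to empty vector and cluster, but that credits your gene with every background mutation's interactions. RB2355 illustrates the danger: its extra copper-importer mutation is barely noticeable on OP50 but severe on HT115 alone. Whether your stock has anything similar needs testing.

First make an independent CRISPR deletion. Time it, N2 and your five lines to mid-L4 on OP50 and pure empty-vector HT115. Start with bleached eggs, because even 1% OP50 can suppress the delay. Build the network from a line matching the new allele on HT115, and confirm key interactions with that allele.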